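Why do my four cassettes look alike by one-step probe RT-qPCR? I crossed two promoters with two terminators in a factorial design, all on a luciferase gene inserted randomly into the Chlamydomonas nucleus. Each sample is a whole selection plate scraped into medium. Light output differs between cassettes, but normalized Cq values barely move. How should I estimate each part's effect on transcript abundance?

Screen about 160 single colonies per cassette for luciferase first. If few glow, retest the best five of each and extract RNA from those. Report that comparison as one among top expressers, with each cassette's percentage of positives beside it.

That percentage runs from below 5 to roughly 80, and terminators can shift it. Scraped plates are often mostly silent cells, so transcript signal can sink into background while luciferase remains measurable. Support for this is limited and labs disagree, so confirm that your RNA signal clears parental and no-reverse-transcriptase controls and follows light output.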